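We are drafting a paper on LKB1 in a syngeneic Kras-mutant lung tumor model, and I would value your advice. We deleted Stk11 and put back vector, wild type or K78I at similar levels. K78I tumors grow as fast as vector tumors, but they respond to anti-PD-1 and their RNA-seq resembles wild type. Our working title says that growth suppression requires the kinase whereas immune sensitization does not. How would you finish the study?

Hold the title, because K78I reportedly preserves about 10% of LKB1 activity. Your whole pattern fits growth suppression needing more activity than transcription or immune sensitization does.

1. Add the inactive allele D194A at the same protein level, and repeat all three readouts. Expect a knockout-like transcriptome. Its treatment response is less well established, so that arm is essential.

2. Compare phospho-SIK across the lines, including vector. Confirm sensitivity below 10% by diluting wild-type lysate with knockout lysate.

3. Calculate (mutant − vector)/(wild type − vector) per phenotype, using log expression for clearly regulated genes. Responses can saturate, so this does not quantify activity.

4. Keep your immune claim only if D194A also sensitizes tumors. Rescue confined to K78I suggests a low activity requirement, and failure of both suggests a higher one.

5. Wherever a mutant fails, confirm normal localization and STRAD and MO25 binding. Try a constitutively active substrate as further evidence for catalysis.

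If you submit now, call K78I hypomorphic, describe the split as consistent with different thresholds, and say that resolving scaffolding requires an inactive allele.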